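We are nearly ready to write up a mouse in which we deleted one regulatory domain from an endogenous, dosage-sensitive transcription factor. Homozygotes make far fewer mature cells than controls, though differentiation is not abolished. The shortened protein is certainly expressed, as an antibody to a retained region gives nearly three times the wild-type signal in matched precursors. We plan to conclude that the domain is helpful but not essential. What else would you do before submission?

The nearly threefold signal is what catches my eye. Your homozygotes have lost a domain but gained a lot of protein, which may be what lets some cells mature. Their strong phenotype does not exclude this, so "not essential" is premature.

Cross deletion heterozygotes to null heterozygotes now, and examine Δ/−, +/− and wild-type littermates beside your homozygotes. Repeat the staining with null cells as background, and compute R = (mutant − null)/(wild type − null) from geometric means. Build the paper's main comparison around the mutant genotype closest to R = 1, which I expect to be Δ/−.

Then recount the mature cells. If they dwindle or vanish as protein drops, while +/− animals are nearly normal, the surplus was probably compensating. If they persist at normal protein levels, your conclusion is much safer. Should Δ/− still overexpress, say that the defect may remain understated.

The precedent is just one factor, and not every outcome responds to dosage, so test each readout you intend to publish in both genotypes.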